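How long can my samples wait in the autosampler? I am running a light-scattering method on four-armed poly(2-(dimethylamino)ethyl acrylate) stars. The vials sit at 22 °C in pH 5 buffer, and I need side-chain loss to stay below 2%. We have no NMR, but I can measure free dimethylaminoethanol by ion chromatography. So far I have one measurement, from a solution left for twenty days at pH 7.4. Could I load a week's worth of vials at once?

Probably not. Allow roughly one day for now.

It is tempting to turn your measurement into a rate and divide by 250 for the drop in hydroxide. However, these side chains slow only about sixfold initially, and about twentyfold later, between those pH values. Your twenty-day average also conceals a fast opening phase, which is where a 2% allowance mostly gets spent.

Your budget is B = −ln(0.98) = 0.020, less any existing hydrolysis on that scale. An initial rate near 0.016 per day uses it up in just over a day. That rate is only a guide for stars, so check it.

Assay the released fraction x in your actual buffer immediately, several times on day one, and daily for a week, monitoring pH and analysing aliquots promptly. Fit −ln(1 − x) with slopes k1 and k2, meeting at time t1. Using upper confidence bounds, allow B/k1 if B ≤ k1·t1, or t1 + (B − k1·t1)/k2 otherwise. Then verify the limit on a separately prepared batch.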